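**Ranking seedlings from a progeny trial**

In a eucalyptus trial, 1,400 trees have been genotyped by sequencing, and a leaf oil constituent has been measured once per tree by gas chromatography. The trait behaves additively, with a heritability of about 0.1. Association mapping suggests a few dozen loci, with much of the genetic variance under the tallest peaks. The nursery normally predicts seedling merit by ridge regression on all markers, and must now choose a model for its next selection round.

Benchmark a tuned random forest against ridge regression before committing to either. Marker ridge regression is equivalent to GBLUP, and its common penalty takes almost no advantage of most markers having no effect. A forest can give its attention to the few informative regions. When about 50 loci control a trait, this can yield a small gain without any gene interaction, especially in a weakly heritable trait recorded on only one or two thousand individuals.

Begin by simulating phenotypes on the trial's genotypes, using 5,000 causal loci and nested subsets of 100 and 50. This is the most important factor to vary, since ridge accuracy stays nearly level across that range while forest accuracy declines. Choose forest settings on one simulated dataset and then freeze them. On twenty fresh datasets, predict simulated offspring with both models and correlate the predictions with true genetic merit. Subtract ridge accuracy from forest accuracy within each dataset, and report the mean with SD/√20.

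The crossover is poorly established outside simulated livestock. Include Bayesian variable selection if possible, as it also exploits sparsity.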